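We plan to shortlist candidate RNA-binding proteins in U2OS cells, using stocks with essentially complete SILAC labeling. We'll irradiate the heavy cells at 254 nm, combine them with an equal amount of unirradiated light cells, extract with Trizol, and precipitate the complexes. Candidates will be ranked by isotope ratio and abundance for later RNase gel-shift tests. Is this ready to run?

Most people would ask about incomplete labeling, but your stocks already take care of that.

The subtler issue is that you're reading enrichment in a crude fraction as a sign of one component. Such readings run high if unwanted material is recovered better from the sample than from the control. With separately extracted cells, that happens: crosslinked complexes bring extra free protein into the interphase, and nonbinders look enriched.

This bias needs the two populations to go through different extractions, however, and yours share a tube before extraction begins. Heavy and light free protein behave alike, so any extra carryover raises both equally and cannot create a heavy excess. Run it as written, and rank your candidates as planned.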